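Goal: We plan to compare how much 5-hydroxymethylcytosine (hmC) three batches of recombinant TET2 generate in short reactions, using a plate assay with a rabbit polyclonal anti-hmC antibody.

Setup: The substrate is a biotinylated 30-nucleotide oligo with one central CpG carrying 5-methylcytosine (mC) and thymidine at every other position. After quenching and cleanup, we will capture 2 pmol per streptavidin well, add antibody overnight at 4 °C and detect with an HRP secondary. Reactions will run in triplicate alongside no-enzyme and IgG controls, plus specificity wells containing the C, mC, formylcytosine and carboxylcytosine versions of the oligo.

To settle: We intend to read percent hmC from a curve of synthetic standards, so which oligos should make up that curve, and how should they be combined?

Our substrate has just one modifiable base, so each molecule leaves the reaction carrying mC, hmC or a further oxidation product. A sample with 20% hmC is therefore a population in which one oligo in five carries a single hmC. We can reproduce that directly by mixing two synthetic oligos.

With several CpGs per molecule, we would worry that mixing fully modified and unmodified standards clusters the hmC in a way that partial reactions do not, which could change antibody binding. Our single site rules that out. An antibody might still bridge neighbouring oligos on the plate and bend the response, but it should do so equally in standards and samples if their total loading matches. That is also why simply loading less hmC oligo would be a poorer standard, since it would change the amount of DNA and omit any background from unreacted mC.

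TET2 can carry hmC onward to formylcytosine and carboxylcytosine. We expect short reactions to limit this, and our specificity wells will show whether the antibody sees either product. If they read like mC, they simply count as molecules without hmC and need no place in the curve. Further oxidation would make hmC an underestimate of total turnover, but the amount of hmC is what we set out to compare. Unmodified C is not an expected product, and our no-enzyme and IgG wells already cover background.

We can be confident in the usual design. We will use the mC substrate oligo and its otherwise identical biotinylated hmC version, mixed in solution before capture at a constant total of 2 pmol per well. A series of 0, 2.5, 5, 10, 25, 50, 75 and 100% hmC gives good coverage at the low conversions we expect. We will run these alongside the reactions on each plate and read percent hmC from the rising part of the fitted curve, without forcing it to be a straight line.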